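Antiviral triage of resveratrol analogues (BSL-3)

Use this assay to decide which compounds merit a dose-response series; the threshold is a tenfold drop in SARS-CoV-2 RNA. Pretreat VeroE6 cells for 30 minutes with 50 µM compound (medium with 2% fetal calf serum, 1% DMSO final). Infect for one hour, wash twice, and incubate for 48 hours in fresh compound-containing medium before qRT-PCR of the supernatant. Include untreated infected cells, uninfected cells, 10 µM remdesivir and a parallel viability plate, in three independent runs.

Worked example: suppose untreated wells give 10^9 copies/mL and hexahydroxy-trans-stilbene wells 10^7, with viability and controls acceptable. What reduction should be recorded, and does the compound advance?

Going from 10^9 to 10^7 copies/mL gives us two logs against a threshold of one, so an artefact would have to contribute more than tenfold to change our decision.

Let's put the solvent beside that margin. The compound wells contain 1% DMSO, roughly 140 mM, which the untreated wells may lack. Vero cells generally tolerate that for 48 hours, and we might allow roughly a twofold shift in yield. Even if it all favoured the compound, we would still have a fiftyfold reduction. Solvent suppression exceeding tenfold with acceptable viability is unlikely.

Next we compare the compound's lifetime with the incubation. A stilbene with six hydroxyls can oxidise in medium over hours, so it may run out early, and 50 µM could generate peroxide on the order of tens of micromolar or more. Early loss would tend to understate activity, while peroxide damage sufficient to remove 99% of virus output should show on the viability plate. Oxidation products might contribute to the inhibition, but that is a question for follow-up.

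Finally, with replication cycles of roughly eight hours, the untreated wells may plateau before we harvest. That lets treated wells catch up, which narrows the gap and cannot create it.

We record a hundredfold reduction in supernatant viral RNA relative to untreated wells (2 log10, or 99%) at 50 µM, and the compound advances. In the dose-response series, we hold DMSO constant across all wells, including controls, and keep measuring viability alongside.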